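Keep only the moments when grid cells, the brain's position-coding neurons, fire hardest, and their joint activity traces a cleaner torus than a rhythm-free simulation does. Choose moments at random and the simulation wins. Probably strong firing marks dependable rhythmic peaks in the animal, but mere noise in the model.

My other reading was on treadmill walking. Stability is scored from how fast similar strides drift apart, but that rise ends sooner for vertical force than for the position of pressure underfoot. One fitting window overshoots the first and truncates the second. Both analyses apply a uniform choice to things that it suits unequally.

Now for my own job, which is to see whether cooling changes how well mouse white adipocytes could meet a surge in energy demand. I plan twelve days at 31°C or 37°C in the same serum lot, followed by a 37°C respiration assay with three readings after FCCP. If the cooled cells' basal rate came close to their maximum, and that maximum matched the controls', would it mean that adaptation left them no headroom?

I have differently conditioned samples and just one test setting, so part of any result could reflect who is better matched to it. Temperature is my fitting window, and I've chosen it to fit the controls. I could label the cooled cells fragile when they have actually gained capacity.

No analogy gives me the details, and the mechanism is unsettled. These cells keep their roughly 2.5-fold basal increase at either assay temperature, while 37°C can erase the advantage in maximum seen at 31°C. My imagined trace would establish neither unchanged capacity nor reserve lost to adaptation.

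I'll follow the grid-cell remedy and put both samples through both settings, 31°C and 37°C. After subtracting the rotenone/antimycin rate and normalizing to DNA, I'll test the interaction of culture and assay temperature separately for basal, maximal and spare respiration.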